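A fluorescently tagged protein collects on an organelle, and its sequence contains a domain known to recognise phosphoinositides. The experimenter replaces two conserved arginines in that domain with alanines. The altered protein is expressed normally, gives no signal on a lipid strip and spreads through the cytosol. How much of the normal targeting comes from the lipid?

Write recruitment as R(L, P), where L is lipid binding and P is partner association through the same domain. The lipid contribution is R(1,1) − R(0,1). A double mutant may instead supply R(0,0), charging both losses to lipid.

TKS5 R42A/R93A does exactly this. R42A loses detectable lipid binding but largely keeps MT1-MMP association and endosomal recruitment. R93A largely keeps lipid binding but loses both the others.

Therefore, test single substitutions for lipid binding and partner co-immunoprecipitation. Choose one that loses only lipid binding, and compare its organelle intensity with wild type at matched expression.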